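A neuroscientist who makes one brain pathway produce a harmful protein, then finds it in connected cells, naturally assumes that the protein has moved. But crumbling nerve endings may instead leak the vehicle carrying its gene. A control using a harmless protein would miss this, because nothing crumbles. Whenever only the treated sample is injured, the consequences of injury can pose as a discovery.

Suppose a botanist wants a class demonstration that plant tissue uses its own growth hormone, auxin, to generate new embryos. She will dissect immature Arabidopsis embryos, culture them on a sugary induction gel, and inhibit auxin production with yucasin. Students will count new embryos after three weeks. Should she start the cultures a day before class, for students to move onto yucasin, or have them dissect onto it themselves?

Her comparison has the same weak spot, since only the treated tissue risks harm from the drug. Her untreated plates, like the harmless protein, would look reassuring regardless. In the brain, damage may create a signal. Here it would remove one, and the class would take dead tissue as proof that embryos cannot begin without auxin production.

Starting early is the better choice. Freshly dissected embryos can all die when laid straight on yucasin, whereas a day without it allows survival, an effect that is little documented and still unexplained. After that day, students should move half to yucasin, at a dose chosen from a trial of 50 to 150 micromolar, and half to matched solvent. Before interpreting an empty plate, they must check that the original tissue lived and grew.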